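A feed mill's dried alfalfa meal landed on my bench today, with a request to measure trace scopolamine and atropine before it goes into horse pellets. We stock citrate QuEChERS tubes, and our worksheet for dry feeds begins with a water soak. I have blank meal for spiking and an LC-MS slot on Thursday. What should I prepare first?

I will begin with dry meal and acetonitrile alone, shaking for half an hour before salting. At citrate pH both alkaloids are almost entirely charged, so soaking could strand them in the discarded water layer. Hydration markedly weakens their signal in spiked tea, though I cannot assume alfalfa matches. I will therefore prepare soaked portions too, holding acetonitrile constant, and compare raw areas from spikes added before and after extraction. Internal standard ratios would mask the loss. The soak goes back on the worksheet only if those areas justify it.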